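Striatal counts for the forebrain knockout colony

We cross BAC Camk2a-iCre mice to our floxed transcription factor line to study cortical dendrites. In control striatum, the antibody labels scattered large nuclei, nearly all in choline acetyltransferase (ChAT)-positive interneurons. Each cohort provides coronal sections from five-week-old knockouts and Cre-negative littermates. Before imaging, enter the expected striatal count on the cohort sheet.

This driver recombines in roughly 80% of striatal cholinergic interneurons, so efficient deletion should remove 80–90% of these positive nuclei.

1. Measure f, the ChAT-positive fraction of protein-positive control cells, because it scales the loss.
2. Measure r, the labeled fraction of ChAT cells in a reporter cross, because evidence for 80% is limited.
3. Enter control density × (1 − f × r), then count matched sections, because loci differ in efficiency.
4. Count ChAT cells separately, because interneurons can lose the protein and survive.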